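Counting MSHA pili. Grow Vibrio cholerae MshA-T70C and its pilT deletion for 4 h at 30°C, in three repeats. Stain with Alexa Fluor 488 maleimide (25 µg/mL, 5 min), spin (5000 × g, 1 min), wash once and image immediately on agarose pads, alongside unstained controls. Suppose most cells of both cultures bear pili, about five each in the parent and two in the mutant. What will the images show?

I'll follow a pilus from the culture to the image. The T70C substitution puts an accessible cysteine on the major pilin, so the maleimide should label filaments along their length. The dye is at roughly 35 µM, and five minutes should provide ample labelling across so many subunits. Thiols in the medium could consume some dye, but that would dim both strains, and would have to be severe to hide whole filaments.

Next I wonder whether the spin strips pili off. One minute at 5000 × g with a single wash is mild, provided I resuspend gently. To erase the difference, handling would have to remove about three of the parent's five pili while sparing the mutant's, which seems unlikely.

The parent does have a route of loss that the mutant largely lacks, because PilT can retract labelled pili and return their subunits to the membrane. That could matter if cells sat for long in a pellet or under the pad. With such brief handling and immediate imaging, I expect most pili to remain outside. A few will overlap, lie beneath the cell or fall out of focus, slightly lowering both counts.

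I therefore expect most cells of both strains to show thin green filaments around the cell body, with about five per parent cell and about two per pilT mutant cell, or slightly fewer. Cell bodies may also fluoresce, particularly in the parent. Unstained controls should show only faint autofluorescence and no filaments. The procedure should reveal the difference as planned.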